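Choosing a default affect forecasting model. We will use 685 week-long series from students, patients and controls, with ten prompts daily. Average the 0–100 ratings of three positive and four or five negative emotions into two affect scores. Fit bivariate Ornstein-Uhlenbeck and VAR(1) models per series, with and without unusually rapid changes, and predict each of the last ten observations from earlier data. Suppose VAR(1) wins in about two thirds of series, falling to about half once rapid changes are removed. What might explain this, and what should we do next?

A feeling becomes a slider rating, then part of an average, then a fitted transition and finally a forecast error. At the rating stage it acquires response noise, while events between prompts go unrecorded. Both can produce large changes over short intervals.

Averaging then discards differences among emotions and can blend fast and slow dynamics. However, both models receive identical composites, and averaging reduces independent item noise and cannot create jumps from smooth components. To explain the result, aggregation would have to penalise OU specifically at the rapid transitions. It is unlikely to be the main cause, and the composites are the stated forecasting target anyway.

At fitting, the models diverge. OU requires the variance of a change to shrink towards zero as the interval shortens, so a large change within minutes can force inflated diffusion and overly fast relaxation, degrading other forecasts. VAR(1) assigns every step the same innovation variance and is less disturbed.

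Filtering then removes precisely the observations that OU handles worst, whether they are real shocks or rating noise. Either could plausibly account for the whole shift, so the shift cannot identify their origin. If test observations are removed too, the forecasting task also becomes easier for OU. Finally, counting wins discards their size.

The likeliest explanation is that VAR(1) better tolerates abrupt changes that a simple OU process cannot accommodate. It is the reasonable default for unfiltered diaries like these, although this does not show that affect evolves in discrete steps. The next step is to compare error magnitudes on identical, unfiltered test observations, filtering only the training data, and to add OU variants with measurement error and with jumps or heavy tails. Event reports would help establish whether the rapid changes are real, and they should be retained meanwhile.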